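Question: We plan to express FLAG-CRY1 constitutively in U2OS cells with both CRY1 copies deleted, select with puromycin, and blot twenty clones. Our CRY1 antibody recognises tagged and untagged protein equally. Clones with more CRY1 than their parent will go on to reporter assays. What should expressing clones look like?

Best answer: You might fear that the tag will hide the protein, but your antibody sees both forms.

More interesting is that you admit candidates by one fixed requirement, which loses real cases whenever some lack the required property. In drug-site mapping, for instance, insisting that excess drug block a light-activated probe can exclude true sites. In ordinary cells, working CRY1 clones can likewise have less total CRY1 than their parent, probably because the repressor turns down its own gene and its stabilising partners.

That reversal needs a parental supply to fall below, and your parent makes none. Any detectable transgenic protein is therefore an increase. Expect a blank parental lane and a band of varying strength in expressing clones. Load equal amounts, keep clones with a full-length band, and start your reporter assays as planned.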